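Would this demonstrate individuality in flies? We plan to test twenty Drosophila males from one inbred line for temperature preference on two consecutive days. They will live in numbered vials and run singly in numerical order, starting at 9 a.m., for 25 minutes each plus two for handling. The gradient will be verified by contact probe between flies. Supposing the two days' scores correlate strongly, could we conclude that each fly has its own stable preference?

Most readers will suspect a wandering gradient, but your probe checks between flies cover that.

What concerns me is that slow, sequential testing gives each individual its own appointment. If a trait varies over the day and the appointments are repeated, subjects will resemble themselves on retesting even when they have no lasting differences.

Your session lasts nine hours, with the first male always tested in the morning and the last near 6 p.m. Flies prefer increasing warmth as the light period goes on, so the first will tend to score cool twice and the last warm twice. The correlation would be inflated, and you could credit the flies with consistency that belongs to the timetable. Individual preferences do persist between days, but this design couldn't show how much of your result they explain.

Fortunately, you don't need 25 minutes, a duration inherited from group experiments. A fly tested alone settles in about three, and one reading of its position then is much the same as a reading at ten or twenty. That rests on modest evidence, so compare those three times on your runway, with about a dozen spare flies each. If they agree closely enough, use three minutes without tracking. All twenty males will fit into 100 minutes. Begin at the same mid-afternoon time on both days, and draw a fresh random order for the second.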